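Make life hard for a multiplying population, and it tends to fill with members that have slipped free of the hardship.

Yeast forced to live on two overlapping pieces of an essential gene grow slowly. After one night without selection for both pieces, the whole protein can reappear, probably because a few cells stitch the gene together and outbreed their neighbours.

Hamster cells that cannot make a certain surface sugar show a similar pattern. Within weeks, a stock can be dominated by cells that can, although their source is unknown. What was meant as a negative control then behaves like the normal line.

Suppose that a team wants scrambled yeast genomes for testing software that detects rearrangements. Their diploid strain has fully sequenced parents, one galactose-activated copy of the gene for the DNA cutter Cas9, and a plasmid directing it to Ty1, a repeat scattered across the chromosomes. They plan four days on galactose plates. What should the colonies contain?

Again, cells must multiply under a cost that one genetic change can abolish, so those making the change should prevail. Here that means losing the CAS9 gene. Roughly one cell in a thousand survives, usually without it, and hopes of four days' accumulated scrambling will be disappointed.

It would be equally wrong to expect pristine genomes. The cutting probably removes the gene itself, by which time other changes are in place. Survivors average about three alterations, roughly half of them rearrangements.

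The team can get that yield, with over three quarters of the cells surviving, from two to four hours of galactose followed by glucose. They should then remove the guide plasmid and sequence their clones, including any that have lost CAS9.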